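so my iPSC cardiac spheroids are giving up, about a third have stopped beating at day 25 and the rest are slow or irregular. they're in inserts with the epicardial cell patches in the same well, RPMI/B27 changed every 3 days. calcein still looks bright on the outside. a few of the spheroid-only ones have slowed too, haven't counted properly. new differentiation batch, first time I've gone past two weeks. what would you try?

I'd feed more often first. Three days is long with patches sharing the medium, and calcein only shows you the outer layers. In order of likelihood:

1. They're short of nutrients or oxygen. Check spent medium for glucose and pH, change half daily, and keep the liquid above them shallow. Recovery within two or three days supports this. Section a few for TUNEL, and if the cores are dead, keep the next lot under about 300 µm.
2. They're cooling or just maturing. Both slow beating, so film at 37°C and try pacing at 1 Hz. Quiet spheroids that follow pacing are functional. Without a stimulator, try 1 µM isoproterenol, though no response is inconclusive.
3. Non-myocytes are taking over the new batch. Stain for cardiac troponin T and vimentin. Aim for over 80% cardiomyocytes at aggregation, using lactate selection if needed.
4. The patches have turned fibroblast-like and changed what they secrete. Try replacing them weekly. By three weeks, such cells might also reach and coat the spheroids, even in 0.4 µm inserts. That doesn't happen in every setup, so if only co-cultured spheroids have a vimentin-rich coat, check its source with stably labeled patches next run.

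Today, count beaters in both groups at the same interval after feeding, then split the co-cultures between daily feeding with and without patches. If both recover, it was the medium, while recovery only without patches implicates the patches. If neither recovers or paces, look for that coat, then restart with smaller spheroids alongside a proven batch. Also check that your B27 is the version with insulin.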